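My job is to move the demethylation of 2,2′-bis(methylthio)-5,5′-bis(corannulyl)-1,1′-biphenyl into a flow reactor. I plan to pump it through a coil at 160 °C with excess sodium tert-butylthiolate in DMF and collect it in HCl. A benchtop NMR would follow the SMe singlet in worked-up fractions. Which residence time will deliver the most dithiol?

A vanishing singlet can't answer that. In batch, an hour at this temperature gives mainly the dibenzothiophene, with one sulfur lost, and that lacks SMe too. Whether flow behaves likewise is unproven, so I'll begin by counting sulfurs in each quenched fraction by high-resolution mass spectrometry. A loss of 28.031 from the starting mass indicates dithiol, 30.047 disulfide, and 62.019 dibenzothiophene. NMR of isolated material will guard against my assigning a fragment ion. I'll optimize residence time only around fractions shown to retain both sulfurs.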